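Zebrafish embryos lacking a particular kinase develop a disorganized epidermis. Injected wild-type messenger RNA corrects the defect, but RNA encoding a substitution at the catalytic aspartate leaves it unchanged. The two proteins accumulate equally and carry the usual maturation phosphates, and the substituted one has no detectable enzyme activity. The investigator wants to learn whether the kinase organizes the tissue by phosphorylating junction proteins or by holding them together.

So far, either explanation fits. An active-site substitution can change the conformation that partners recognize while leaving a protein folded and primed. Mammalian PKCα illustrates the difficulty. Its D463N form binds ATP over 1,000-fold more weakly than wild type and is regulated differently in cells. The equally inactive D463H loses only about 100-fold in affinity and reproduces or amplifies wild-type behavior.

The most valuable step is thus to make another inactive version of the fish kinase. Include wild type and a control injection, and remember that changing the ATP-binding lysine may disrupt priming. Histidine is a candidate replacement for the aspartate, but measurement must decide.

Next, purify each full-length protein and determine its ATP and ADP affinities. For microscale thermophoresis, combine 50–100 nM labeled protein with 10 mM MgCl₂ and a twofold nucleotide series starting in the millimolar range. Without saturation, state only a lower bound on Kd. Thermal stabilization at one concentration can conceal large affinity differences.

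Convert affinity to occupancy with [ATP]/([ATP] + Kd), which ignores competing ADP. For an illustrative wild-type Kd of 5 µM and 2 mM ATP, a hundredfold weakening leaves four-fifths of molecules occupied, while a thousandfold weakening leaves under a third.

Then compare phosphorylation, turnover, and fractionation after activation in fish cells, trusting most the variant closest to wild type. Finally, score the epidermis with every variant at equal protein levels.

If any inactive variant restores the tissue, catalysis is dispensable under those conditions, although effects beyond wild type at endogenous levels warn of a bypass. If even a normally regulated variant fails along with the rest, catalysis is more likely required. Seek agreement from acute inhibition, allowing for the conformational effects of ATP-competitive drugs.

The PKCα cellular evidence is narrow, other laboratories' results are mixed, and the occupancy explanation is unproven. Use these measurements to check whether the pattern applies in fish.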